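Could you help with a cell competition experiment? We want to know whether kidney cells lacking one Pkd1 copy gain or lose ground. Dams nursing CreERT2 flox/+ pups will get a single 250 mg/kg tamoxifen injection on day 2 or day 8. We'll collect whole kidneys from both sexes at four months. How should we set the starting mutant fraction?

Your baselines are created at two ages, and an efficiency found at one point in development may not hold at another. Any error there will later masquerade as change over time. Measured Pkd1 deletion happens to fall much more steeply than growth would suggest, from nearly a third on day 2 to a percent or so on day 8. The evidence is slim and the cause unknown, but a weight-adjusted guess could make your late mutant cells seem outcompeted.

Measure the locus in littermates soon after each induction, across several litters. Avoid relying solely on copy counts inside versus outside the floxed segment. Excised circles can pass as undeleted DNA, and their dilution by division could mimic expansion. Confirm both ages, at baseline and endpoint, with a calibrated recombined-junction droplet assay. For day 8, allow for 1% or less: load 100 ng per well and pool wells until you have 100 positives.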